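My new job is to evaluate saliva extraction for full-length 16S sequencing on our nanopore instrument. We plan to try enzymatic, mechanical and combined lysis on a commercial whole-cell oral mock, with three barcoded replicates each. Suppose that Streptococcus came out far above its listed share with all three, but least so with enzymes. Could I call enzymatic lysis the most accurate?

I would be equating accuracy with nearness to one label. When every method errs heavily in one direction, the common material could be responsible, and the smallest error might be two biases offsetting each other. Enzymes could win merely by opening fewer streptococci, and then undercount them in saliva.

I don't know that this oral product misbehaves. But whole-cell mocks can have errors all their own: ATCC's 20-strain mix can show Bacillus above 30% instead of 6% with methods that succeed elsewhere, for reasons still unknown.

Before naming a winner, I'll run a different manufacturer's Streptococcus-containing cell mock through all three methods, at least in duplicate. Matching DNA should expose bias from PCR or sequencing. If the excess appears everywhere, I'll look at shared steps. If it is confined to the first mock and the second is recovered, I'll report it and rank the methods on the second.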